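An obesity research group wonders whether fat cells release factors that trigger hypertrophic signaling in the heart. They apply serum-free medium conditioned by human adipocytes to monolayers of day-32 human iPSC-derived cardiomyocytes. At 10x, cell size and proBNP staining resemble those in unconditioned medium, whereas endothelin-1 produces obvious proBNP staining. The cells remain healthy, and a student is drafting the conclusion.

**1. The only positive control is a powerful agonist. Why does that matter?**

It leaves sensitivity to milder stimuli untested. In these human cells, secreted factors could multiply NPPA or NPPB mRNA severalfold without altering the pictures. Unchanged size adds little, since even endothelin-1 may produce no enlargement.

**2. What should the student do before writing "no effect"?**

She should quantify both transcripts by PCR after 24 hours, including unconditioned medium, endothelin-1 and 10 nM bryostatin-1 as a moderate benchmark. Each ΔCq is the gene's Cq minus the average for ACTB and 18S. Relative expression is 2^−(ΔCq conditioned − ΔCq unconditioned). Four or five separate differentiations should supply the replicates.

**3. Which outcome would justify a negative conclusion?**

Both agonists must work, and each gene's upper confidence bound must stay beneath a cutoff based on variation in unconditioned medium. Borderline outcomes need repeating, and an increase shows signaling without proving growth. Imaging sensitivity is uncertain for other lines and for conditioned media, so staining the bryostatin-1 wells is a useful local check.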